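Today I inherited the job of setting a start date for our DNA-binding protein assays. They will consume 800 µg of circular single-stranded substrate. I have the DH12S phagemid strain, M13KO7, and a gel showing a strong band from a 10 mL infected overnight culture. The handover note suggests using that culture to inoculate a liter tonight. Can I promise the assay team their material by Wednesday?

I can't promise it that way. That band reflects the cells originally infected, and diluting them could give me nothing. I'll grow four uninfected 200 mL cultures to OD600 0.6, give each about 3 × 10¹¹ pfu, and keep them undiluted. Rushing infection at 0.05–0.1 would sacrifice several-fold, and extra helper wouldn't compensate. Good flasks can top 300 µg, so four give me slack. Since other labs report varying behavior, I'll run digested particles from these beside a diluted control on a gel before committing to a date.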